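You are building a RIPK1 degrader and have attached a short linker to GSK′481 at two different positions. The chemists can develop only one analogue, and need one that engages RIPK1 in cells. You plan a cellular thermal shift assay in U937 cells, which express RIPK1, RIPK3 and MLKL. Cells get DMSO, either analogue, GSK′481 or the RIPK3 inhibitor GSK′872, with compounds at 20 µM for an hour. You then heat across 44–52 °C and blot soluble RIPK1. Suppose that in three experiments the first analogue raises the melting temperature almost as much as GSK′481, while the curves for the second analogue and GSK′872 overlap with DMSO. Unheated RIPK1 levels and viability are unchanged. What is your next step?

The parent compound gives you the reference for reading these curves. GSK′481 stabilizes RIPK1, so this temperature range can reveal binding in these cells. It strongly favours primate over rodent RIPK1, but U937 cells are human, so species poses no difficulty.

A thermal shift is easiest to interpret when a ligand binds a soluble protein and directly steadies its fold. Inside cells, RIPK1 could also change solubility by joining signalling complexes, and RIPK3 and MLKL are both present. However, you applied no death stimulus, exposure lasted only an hour, and GSK′872 left the curve unchanged. An indirect effect through RIPK3 is therefore unlikely. Stable viability and unheated RIPK1 levels also argue against toxicity or altered abundance.

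The first analogue shares its binding core with the parent and nearly reproduces its shift in three experiments. The simplest reading is that it enters cells and still binds RIPK1 with the linker attached.

Could the second analogue be a false negative? Some ligands bind without stabilizing their target, although that is less likely when the same core clearly does stabilize it. Its linker more probably obstructs binding or reduces cell entry. You need not determine which, because the chemists require one working analogue, and proving the other inactive would not change their choice.

The real limit is that 20 µM may saturate the target and conceal some loss of affinity. Similar shifts therefore do not establish equal potency. Nor does engagement guarantee degradation, which depends on recruiting a ligase productively. Neither limitation favours the second analogue, and degradation can only be tested by building the full molecule.

Give the chemists the first analogue and have them build the degrader from that attachment position. When the complete molecule is available, confirm cellular engagement across a concentration range, since the added bulk could change permeability or binding. I am confident that this is the right choice on the evidence you describe.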